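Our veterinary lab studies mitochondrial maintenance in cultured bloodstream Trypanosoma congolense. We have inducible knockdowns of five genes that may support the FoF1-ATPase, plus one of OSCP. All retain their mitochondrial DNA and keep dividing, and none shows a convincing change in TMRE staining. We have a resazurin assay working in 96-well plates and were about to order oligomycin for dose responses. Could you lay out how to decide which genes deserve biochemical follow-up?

Order carboxyatractyloside as well. In bloodstream T. brucei, spare ATPase capacity lets growth and TMRE survive heavy subunit loss, and oligomycin sensitivity may change only about twofold. Blocking the ADP/ATP carrier, which supplies the enzyme's ATP, can give shifts of tenfold or more. The evidence is limited and comes from that species, so you must validate it in yours.

1. Check that your parental cells use the enzyme to maintain their potential. Brief oligomycin treatment should depolarize them. If it does not, the rationale may not apply.
2. Pilot both drugs on OSCP and parental cells, each with and without inducer. Choose the drug with the larger shift relative to replicate scatter, regardless of potency. Intact cells may need millimolar carboxyatractyloside, so check solubility and cost.
3. Allow existing complexes to be depleted. Start with four days of induction and adjust using immunoblots and growth curves. Examine any line that stops growing early and directly.
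4. Put induced and uninduced cells on the same plate, each with its own drug-free controls. Use nine or ten threefold-spaced doses, with the top dose set by the pilot, so that widely separated curves both fit.
5. Read resazurin and calculate EC50(uninduced)/EC50(induced). If uninduced cells never reach half inhibition, report the top dose divided by the induced EC50 as a lower bound.
6. Set the hit threshold from the variation in parental log ratios across independent runs.
7. Examine hits on blue native immunoblots for loss of FoF1 monomers and dimers and for accumulation of free F1. Blot for the carrier too, since defects in the carrier or in ATP supply could also sensitize cells.
8. Test function by measuring ATP-driven polarization with safranin O in permeabilized cells.

Assembly factors may behave differently from structural subunits, and shift size does not tell you how much complex was lost.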